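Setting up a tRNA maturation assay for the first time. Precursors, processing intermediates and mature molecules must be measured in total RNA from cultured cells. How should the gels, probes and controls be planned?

I would use urea gel northerns and probe one membrane sequentially for the leader, trailer, intron and mature body. In human cells, an intron-containing tRNA such as Ile-TAT, Tyr-GTA or Leu-CAA is a good start because its intermediates separate well.

1. Extract with TRIzol or similar, since standard columns lose small RNAs. Deacylate in 100 mM Tris pH 9 at 37 °C for 30 minutes and precipitate.
2. Heat 5 to 10 µg in formamide dye and run it on a pre-run 10% polyacrylamide, 8 M urea gel with RNA markers, resolving about 30 to 200 nucleotides. Use a long gel to see CCA addition.
3. Electroblot to positively charged nylon in 0.5× TBE and UV crosslink at 120 mJ/cm².
4. Design DNA probes of 20 to 30 nucleotides. Flanks differ between gene copies, so choose an expressed locus, and extend probes slightly into the body where flanks are short. An exon junction probe favours spliced RNA, while a body probe detects all forms. Avoid modifications that block pairing, such as m1G37.
5. Hybridize overnight at about 42 °C and wash in 2× SSC with 0.1% SDS. Phosphorus-32 is best for scarce intermediates, while infrared or digoxigenin probes avoid radioactivity.
6. Probe for precursors first, because residual mature signal will swamp them, and image the membrane after each strip.
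7. Include untreated cells, an in vitro precursor transcript and a positive control, such as knockdown of RNase P, ELAC2 or TSEN. Transcription inhibition should make true precursors fade quickly. Normalize to U6 or 5S, or to 5.8S if polymerase III might be affected.

Identify each band by its size and which probes it binds. Closely spaced bands need not run in order of length (CCA-less tRNA-Thr runs above mature in Trypanosoma brucei), so confirm any CCA assignment by seeing which band moves after treatment with CCA-adding enzyme. Quantify unsaturated exposures from at least three biological replicates, reporting precursor and mature levels separately as well as their ratio. Mature tRNA lasts for days, so processing defects appear in precursors first. If you need rates, use a pulse-chase, and for ambiguous ends, use adapter ligation and sequencing.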